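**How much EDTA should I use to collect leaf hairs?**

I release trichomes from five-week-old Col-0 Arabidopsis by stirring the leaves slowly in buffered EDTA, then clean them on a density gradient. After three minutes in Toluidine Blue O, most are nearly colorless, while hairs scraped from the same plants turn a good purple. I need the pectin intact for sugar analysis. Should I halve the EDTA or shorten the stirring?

**Best answer**

Leave the isolation alone for now, and stain for an hour. Gently stirred trichomes are mostly faint after a few minutes, yet turn pinkish purple given longer. Scraping or vortexing with beads probably damages the wall and lets dye in early, so your darker scraped hairs do not show that scraping preserves more pectin.

1. Wash the trichomes into phosphate-buffered saline and take 20 µL with a cut pipette tip.
2. Add 20 µL of 0.02% (w/v) aqueous Toluidine Blue O. The resulting 0.01% is a customary starting concentration and has not been optimized.
3. **Leave the mixture in the dark for at least one hour.** On your first run, also stain aliquots of each preparation for 5, 30, 60 and 120 minutes. Find a time when the positive fraction has stopped climbing in all of them, and use it from then on.
4. Alongside, stain some trichomes vortexed with glass beads. Most should color within five minutes, which tells you that the dye works.
5. Put another portion of the stirred material in Ruthenium Red, which colors stirred and vortexed trichomes evenly.
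6. Rinse briefly if the background is distracting, and mount in water or buffer.
7. Under bright field, count pinkish purple walls as positive for acidic polysaccharides. Keep separate tallies of faint and clear cells.

If Ruthenium Red stains well but Toluidine Blue O stays pale, pectin is there and your staining conditions still need work. Only when both are weak, despite the long incubation, should you suspect depletion and confirm it chemically.

The wall damage explanation is unproven, and the timing is based on qualitative observation, so your time series may show that less than an hour is enough. Also, good color cannot exclude partial extraction by EDTA, which matters if you intend to report absolute sugar amounts.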